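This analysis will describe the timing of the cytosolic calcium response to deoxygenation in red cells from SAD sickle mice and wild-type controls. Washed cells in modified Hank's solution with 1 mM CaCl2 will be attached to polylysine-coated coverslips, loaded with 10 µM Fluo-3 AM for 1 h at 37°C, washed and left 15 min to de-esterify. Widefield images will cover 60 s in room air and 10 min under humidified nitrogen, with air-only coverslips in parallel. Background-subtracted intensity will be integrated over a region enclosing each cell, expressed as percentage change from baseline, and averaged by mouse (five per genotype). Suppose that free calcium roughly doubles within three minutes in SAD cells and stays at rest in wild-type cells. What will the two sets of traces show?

The first consideration is whether the dye can follow the change. Fluo-3 has a dissociation constant of roughly 400 nM, while resting red cell calcium is roughly 50 nM. Doubling calcium raises occupancy from about 11% to 20%, far from saturation, giving up to about 80% more fluorescence. Calcium-independent fluorescence and weaker binding in the cytosol will modify that figure. Binding takes milliseconds, and any buffering by the dye is already included in the stated rise in free calcium.

Deoxygenated SAD cells may lose potassium and water, concentrating the dye. A volume loss of 10 to 20% could brighten individual pixels, but it leaves the number of dye molecules unchanged. Widefield collection from a region enclosing the whole cell measures that total, so shrinkage largely cancels and cannot plausibly mimic a rise of many tens of percent.

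Haemoglobin also absorbs excitation and emission light, and its spectrum changes on deoxygenation. However, roughly 5 mM tetramer across a 2 µm cell gives an absorbance of only about 0.02 to 0.04 at these wavelengths. The difference between its oxygenated and deoxygenated forms should therefore change the signal by a few percent at most, in both genotypes. This filtering would matter in a suspension, but it is minor in single attached cells.

The SAD traces should thus be steady during the 60 s in air, begin rising as nitrogen displaces oxygen, and reach several tens of percent above baseline, roughly 50 to 80%, within about three minutes. They should stay elevated for as long as calcium does. Wild-type traces should remain close to baseline, as should the air-only traces, apart from slight optical shifts or bleaching. The timing will faithfully reflect the calcium response, including the delay for gas exchange, although fluorescence will rise by less than twofold.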